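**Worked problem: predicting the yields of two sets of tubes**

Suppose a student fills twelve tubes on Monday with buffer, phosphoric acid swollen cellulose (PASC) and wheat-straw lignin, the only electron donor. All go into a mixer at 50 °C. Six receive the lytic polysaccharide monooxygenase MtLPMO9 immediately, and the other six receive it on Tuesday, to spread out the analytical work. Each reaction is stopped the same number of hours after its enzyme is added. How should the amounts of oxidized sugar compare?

Expect less from the Tuesday set. It is tempting to predict a tie, since the ingredients and reaction times match and nothing has left the tubes. Yet in this system, a day that lignin and cellulose spend together at 50 °C without enzyme reduces the later yield. The Tuesday tubes would therefore understate what the lignin and enzyme can do.

The mechanism remains open. Warm storage in buffer may alter the lignin, or the cellulose may become harder for the enzyme to reach.

Laboratories differ in their findings on this effect, so the student should confirm it locally. She needs at least three reactions on each schedule, plus enzyme-free blanks for both. After blank subtraction, a Tuesday deficit larger than the variation among replicates shows that waiting costs product.

For routine work, stagger the assembly of whole reactions. A suitable starting recipe is 2% w/v PASC, 10 mg/mL lignin and 25 mg enzyme per gram of PASC, shaken at 1100 rpm for 24 hours at 50 °C. On each starting day, add unsoaked lignin at the same moment as the enzyme.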